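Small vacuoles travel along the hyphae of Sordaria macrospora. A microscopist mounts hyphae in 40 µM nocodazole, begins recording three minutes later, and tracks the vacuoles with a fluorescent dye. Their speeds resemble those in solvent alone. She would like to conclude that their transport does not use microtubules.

Transport needs only a surviving track, so unchanged speed fits both independence and incomplete depolymerization. Podospora anserina keeps bundles even at 175 µM and needs about 350 µM for immediate clearance, so 40 µM cannot be assumed sufficient in its relative. Mount fluorescent-tubulin hyphae in roughly twofold steps from 30 to 350 µM, wait the same three minutes, and repeat the tracking at the lowest dose that clears bundles. Since percent DMSO equals 100 × dose/stock, a 33 mM stock holds solvent near 1.1%, which controls must match. Findings vary between laboratories, so verify clearance in Sordaria itself.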